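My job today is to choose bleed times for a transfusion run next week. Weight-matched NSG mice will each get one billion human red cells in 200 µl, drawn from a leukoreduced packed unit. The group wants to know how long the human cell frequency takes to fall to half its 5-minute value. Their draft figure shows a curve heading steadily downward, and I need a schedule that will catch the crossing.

The unit is leukoreduced packed red cells, and that settles the shape. I would expect a climb above 100% with unwashed, leukocyte-enriched whole blood, where cells sequestered before the first bleed seem to come back over several hours. Packed cells without the leukocytes are not expected to rebound, so the downward sketch is right.

I will schedule small bleeds at 5 minutes and at 1, 2, 4, 6, 9 and 24 hours, within our sampling limits. The crossing should come at roughly 4 hours, though it could be several hours either side, and few cells should remain the next day.

For each mouse, I will divide every frequency by its 5-minute frequency and multiply by 100. Then I will interpolate between the two bleeds that bracket 50%, and check any fitted half-life against that time. The axis will read "percent of 5-minute value", which is what the group asked for and makes no claim about the fraction of the dose. The expected timing rests on limited evidence, so I will review the schedule after the first animals.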